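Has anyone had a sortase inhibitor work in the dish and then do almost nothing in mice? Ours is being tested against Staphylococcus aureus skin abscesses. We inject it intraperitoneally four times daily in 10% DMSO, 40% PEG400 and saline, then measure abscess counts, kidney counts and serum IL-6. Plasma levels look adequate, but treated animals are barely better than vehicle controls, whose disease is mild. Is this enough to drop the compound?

A drug can only improve counts and cytokines to the extent that the vehicle leaves disease to treat. Your solvents are both anti-inflammatory, and at those concentrations each inhibits Pseudomonas aeruginosa in culture. Similar mixtures can lower organ burden without being injected near the infection. A matched control shares that benefit, so subtracting it will not reveal what your inhibitor could have done alone.

I would reformulate before dropping it. Stir the dry powder into 10–20% w/v sulfobutylether-β-cyclodextrin in sterile water, check pH and tonicity, filter-sterilize the clear solution, and confirm strength and stability.

Whether S. aureus infection is affected this way is uncertain, since the animal evidence is confined to one Pseudomonas model. To find out, record growth curves for your strain with each ingredient, each full vehicle and plain medium, matching nutrients throughout. Next, put the old vehicle, the new one and saline into infected mice at your usual volume and frequency. If the cyclodextrin stays close to saline relative to the effect you seek, retest the inhibitor in it alongside both controls.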